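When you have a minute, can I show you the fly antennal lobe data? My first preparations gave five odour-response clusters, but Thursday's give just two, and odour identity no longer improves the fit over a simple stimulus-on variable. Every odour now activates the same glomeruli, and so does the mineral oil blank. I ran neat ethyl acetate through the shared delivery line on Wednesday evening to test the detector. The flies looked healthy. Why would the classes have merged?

Most likely Wednesday's neat ethyl acetate contaminated the shared line. It soaks into tubing and valve seals and bleeds out afterwards, so every puff, including the blank, would deliver much the same odour. That leaves odour identity with nothing to explain, and your two clusters may simply be responders and nonresponders.

Before using another fly, put a photoionisation detector at the outlet, if you have one, and puff from a new, empty vial. Compare that with clean tubing that bypasses the manifold. A signal only through the old line points to carryover. You can also check whether Thursday's blank map matches an earlier ethyl acetate map, with strong responses in glomeruli such as DM1.

Replace the exposed tubing and connectors with fresh PTFE, since flushing alone can take days. Wash glass and metal parts with ethanol and bake those that tolerate it. Purge the valves with clean air overnight, and replace any that still give a signal. Remake the blank and dilutions in new vials too, as vapour may have reached them.

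If the line tests clean, try fresh mineral oil, because contaminated stock would affect every stimulus. If even an empty vial on a clean line evokes the pattern, look for an airflow jump or brain movement when the valve switches, then balance the flows and check the mounting. Should the rig take a while to recover, a separate disposable cartridge for each odour will keep you going.

Resume once the blank is back to its earlier level and two familiar odours give distinct maps. Flag everything recorded since Wednesday evening and leave it out of the clustering, as subtracting the blank won't undo adaptation or mixture effects. Your earlier preparations are unaffected. For future detector tests, use diluted odour through a dedicated line.

And yes, do show me. Bring the blank traces from before and after Wednesday, on the same scale.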